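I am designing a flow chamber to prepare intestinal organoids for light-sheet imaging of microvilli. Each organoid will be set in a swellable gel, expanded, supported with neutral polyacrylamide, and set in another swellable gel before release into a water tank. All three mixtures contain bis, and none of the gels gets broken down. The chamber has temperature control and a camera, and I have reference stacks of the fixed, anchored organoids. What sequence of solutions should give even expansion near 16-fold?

Your light-sheet volumes will record where labels end up after three interpenetrating networks swell together. Their fidelity therefore depends on how freely those networks can rearrange. Each bis gel carries dangling vinyl groups wherever a cross-linker reacted at one end only. The following polymerization can capture them, creating ties that are expected to limit or distort swelling. No amount of flushing removes an attached group, so the key addition is a monomer-free radical treatment between castings.

1. Form the initial acrylamide/acrylate gel with about 0.075% bis. Denature the organoid and let it reach about fourfold in water, with room to swell freely.
2. Fill the chamber with 0.2% ammonium persulfate and 0.2% TEMED in pure water. Hold it at 37 °C for 2.5 hours with gentle agitation to consume the vinyl groups. Keep this supply line free of monomer.
3. Wash with water for 30 minutes at 37 °C, followed by 30 minutes at room temperature. Carried-over initiator could gel the next solution before it penetrates.
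4. Stain with antibodies if required, then restore full size in water.
5. Polymerize the neutral support throughout the specimen. An unsupported gel would contract to roughly half its width in ionic monomer.
6. Run the radical treatment and both washes again, since the support introduces new vinyl groups. Verify that your dyes tolerate this.
7. Soak in the final swellable mixture, polymerize, and release the sample into water.

Use the camera to follow landmarks at every stage. Contraction during the last soak suggests insufficient support. Weak swelling in the tank suggests linked networks, too much cross-linker or poor sodium acrylate. Test the treatment before lowering bis further, because that can make gels unstable.

The benefit has not been cleanly separated from other recipe choices. Run some organoids without the treatment, register both groups to their reference stacks, and compare enlargement, residual warping and the continuity of fine structures.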